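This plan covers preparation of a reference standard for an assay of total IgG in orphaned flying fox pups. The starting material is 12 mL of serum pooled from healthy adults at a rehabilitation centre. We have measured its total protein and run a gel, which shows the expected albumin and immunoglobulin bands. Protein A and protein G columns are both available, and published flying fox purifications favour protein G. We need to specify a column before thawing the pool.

Use protein G, following the published purifications. Serum results can mislead when the target is a recombinant antibody, because a single subclass may bind differently from the mixture. Recombinant black flying fox IgG1, for example, also purifies on protein A. Our starting material is pooled serum and our target is total IgG, so the published evidence applies directly. We will load below capacity, wash, elute at about pH 2.7, neutralise promptly and exchange into PBS. The flow-through will be kept until a gel confirms recovery.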